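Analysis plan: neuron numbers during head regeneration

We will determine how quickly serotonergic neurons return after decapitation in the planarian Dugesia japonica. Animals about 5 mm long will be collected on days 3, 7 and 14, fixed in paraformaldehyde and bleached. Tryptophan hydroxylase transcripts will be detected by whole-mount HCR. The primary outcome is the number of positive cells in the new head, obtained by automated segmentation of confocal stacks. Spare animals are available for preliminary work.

Bleached animals will first receive DEEP-Clear S1 (30 minutes, 37°C), which should improve interior labeling and cell brightness together. Proteinase K largely improves access alone and will not be added. Probe washes (four, 30 minutes each) will run at 23°C rather than 37°C, for an expected tripling of signal, with no-probe and non-expressing tissue controls. We will mount in Fluoromount-G, excluding Scale S4 because it eliminates HCR signal. As the evidence comes from smaller Schmidtea, we will first compare S1-treated, digested and untreated spares by per-cell intensity against depth at identical settings.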